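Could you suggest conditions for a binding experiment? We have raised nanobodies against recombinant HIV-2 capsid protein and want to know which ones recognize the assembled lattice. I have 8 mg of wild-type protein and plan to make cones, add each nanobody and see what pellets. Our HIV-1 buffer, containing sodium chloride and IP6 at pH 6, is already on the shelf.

Assemble in 1 M potassium glutamate at pH 7.0. Include 50 mM potassium HEPES and 1 mM IP6, add protein last to 200 µM, and allow an hour at 37 °C. Expect cloudiness within minutes. The anion matters because HIV-2 capsid protein generally stays unassembled in NaCl, even at 3 M with IP6. Your buffer's acidity would also give mostly spheres, whereas neutral pH gives cones and tubes. Experience differs between labs, so try both salts and inspect the products by electron microscopy before adding nanobodies.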